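A parasitologist would naturally assume that cells are best fixed at the temperature at which they live. Yet in bloodstream trypanosomes, warm formaldehyde can erase antibody staining of proteins under the surface coat, probably by cross-linking the coat over them. Control proteins still stain. Seeing one target, in other words, doesn't establish that another is within reach.

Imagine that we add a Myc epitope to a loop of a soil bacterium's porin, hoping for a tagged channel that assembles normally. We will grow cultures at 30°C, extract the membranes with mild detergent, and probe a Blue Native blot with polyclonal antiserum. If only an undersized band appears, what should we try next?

This test needs an antibody to reach into a tightly packed structure, and whatever it cannot reach seems not to exist. The small band offers the same false comfort as the parasite controls, while the complete porin might be shielded by its own subunits, or just scarce. Moving the tag now could waste a working construct.

Even polyclonals can miss a tagged mutant's full complex while showing smaller forms. So next, run duplicate native blots with the antiserum and anti-Myc, titrating each. Because the tag antibody can also fail, test cellular transport and single-channel conductance before blaming assembly. If the results conflict, denaturing the separated complexes in a second gel dimension should expose buried sites, though that check is untested here.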